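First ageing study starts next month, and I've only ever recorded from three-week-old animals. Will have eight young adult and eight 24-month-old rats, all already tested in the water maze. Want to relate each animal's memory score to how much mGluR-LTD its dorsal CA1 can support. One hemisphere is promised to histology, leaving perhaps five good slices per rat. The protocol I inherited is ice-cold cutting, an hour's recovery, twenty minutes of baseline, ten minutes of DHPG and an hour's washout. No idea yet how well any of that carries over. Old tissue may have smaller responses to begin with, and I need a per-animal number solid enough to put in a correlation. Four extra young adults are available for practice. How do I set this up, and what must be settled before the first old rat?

Give every slice the same near-maximal DHPG treatment and average them into one value per rat. Five slices won't support a concentration series as well. I'd use 1 mM racemic DHPG, or about 500 µM (S)-DHPG, for ten minutes. The customary 100 µM racemic gives only about half-maximal LTD in adult dorsal CA1, so it would confound drug sensitivity with capacity. Measure percentage depression of fEPSP slope at 50 to 60 minutes of washout. Aim for four treated slices and one drug-free time control, rotating their order.

Slice health is also unlikely to carry over. Start with ice-cold sucrose solution, 400 µm slices from a fixed dorsal range, and 30 minutes at 32 to 34 °C followed by at least two hours' rest. If viability is poor, try NMDG protective recovery. Transcardial perfusion with cutting solution can help, but agree it with histology first. Record at 30 to 32 °C with CA3 removed.

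To handle smaller responses, run an input/output curve, stimulate at half of each slice's maximum, and normalise to its own baseline. Keep fibre volleys and absolute slopes so you can check whether LTD simply tracks starting size.

Use two practice rats to settle the preparation and concentration, and two to rehearse the final protocol. Compare 300 µM, 1 mM and 3 mM racemic in separate slices, accepting 1 mM if the top two agree. Selectivity is uncertain this high, so confirm that volleys stay steady and combined mGlu1 and mGlu5 antagonists prevent the depression. Check that untreated slices hold within about 10%, that late slices match early ones, and how closely replicates agree. A within-rat SD of ten percentage points gives a standard error of five with four slices, which would blur small differences between animals. Five recordings also take about nine hours, so borrow a second chamber if you can.

Before the first old rat, fix your exclusions (for example, over 5% baseline drift), a minimum of three treated slices, the memory measure, and the delay since maze testing. Try to get a spare aged rat or retired breeder, because thicker skulls slow the dissection and the concentration needed may shift with age. Then alternate ages and stay blind to scores.

Analyse memory against LTD with age in the model, since an age difference alone can create a pooled correlation. Eight per group will reveal only strong relationships, so report confidence intervals and plot each age separately.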